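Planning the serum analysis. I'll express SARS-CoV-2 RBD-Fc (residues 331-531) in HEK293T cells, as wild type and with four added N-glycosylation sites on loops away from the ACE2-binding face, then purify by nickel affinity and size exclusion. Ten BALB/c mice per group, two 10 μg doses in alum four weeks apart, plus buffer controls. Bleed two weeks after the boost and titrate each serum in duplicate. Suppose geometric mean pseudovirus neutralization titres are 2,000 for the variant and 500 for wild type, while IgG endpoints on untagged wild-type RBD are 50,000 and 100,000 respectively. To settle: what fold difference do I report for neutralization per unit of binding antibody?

The obvious calculation is to divide each group's neutralization titre by its binding titre. The variant gives 2,000/50,000 = 0.04, and wild type gives 500/100,000 = 0.005. That is an eightfold difference, made up of fourfold more neutralization from half as much RBD-binding IgG.

Could the four added glycans have misfolded the domain or covered the ACE2-binding face? If so, the variant would raise antibodies against a distorted or hidden surface, and those sera should neutralize poorly, since neutralization requires recognition of native spike. These sera neutralize four times better in absolute terms, so the higher ratio is not simply the product of a collapsed denominator. Substantial damage to that face would push the result in the opposite direction from the one supposed. The modest fall in binding is what I would expect from masking other epitopes, and both groups are measured on the same untagged wild-type RBD, so the binding titres are comparable.

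The straightforward reading therefore holds. I'll average the duplicates, calculate the ratio for each mouse, and compare the log ratios between groups, with ten animals each, to obtain a confidence interval. The geometric mean of those ratios equals the ratio of the geometric means, so the estimate will be unchanged. I'll report eightfold higher neutralization per unit of RBD-binding IgG for the variant, alongside both underlying titres.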